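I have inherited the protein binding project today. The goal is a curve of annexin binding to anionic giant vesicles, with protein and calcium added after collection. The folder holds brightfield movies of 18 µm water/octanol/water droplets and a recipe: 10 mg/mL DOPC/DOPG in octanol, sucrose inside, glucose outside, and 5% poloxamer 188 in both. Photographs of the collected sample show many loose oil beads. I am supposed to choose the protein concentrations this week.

Before choosing concentrations, I need to know whether there are membranes to bind. Those beads could be left by either finished vesicles or burst ones. Our recipe has no glycerol, and under that condition 5% poloxamer can break vesicles as the octanol pulls away. Other groups get anything from reliable vesicles to almost none, with no established explanation, so I must look for myself.

I'll run a little with calcein inside and a fluorescent lipid. Many filled rings would let me keep the recipe. Oil beads in a glowing field with few rings would mean rupture, and then my plan is this:

1. I'll cut poloxamer to 0.1% w/v outside and 0.02% inside, in 0.5 M glucose and 0.5 M sucrose respectively. This change matters most.
2. I'll raise lipid to 25 mg/mL at 2:1 DOPG:DOPC. Separation on the chip needs roughly 15 mg/mL at that ratio, or 35 mg/mL if I want only one-third DOPG.
3. I'll use a 15 µm channel height, making droplet diameter over height 1.2.
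4. I'll aim for 1 mm/s, since fast flow hinders separation. Speed is total flow over cross-section, so a channel 1 mm wide takes 54 µL/h.
5. I'll allow 30 mm of length for 30 seconds of residence. The distance at which all droplets have converted, divided by speed, should come to about 10 seconds or less.
6. If caps persist, I'll increase lipid or charge first, then spin at 2,000 × g for one minute, accepting a wider size spread. Hard spins would fragment the vesicles.

These numbers rest on a single setup, and 0.1% may not be optimal, so I'll recount filled vesicles afterward. Salt can stall separation, so binding buffer goes in last, osmotically matched. Once α-hemolysin releases calcein while an untreated sample holds it, I can treat the membranes as single bilayers and plan the titration.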